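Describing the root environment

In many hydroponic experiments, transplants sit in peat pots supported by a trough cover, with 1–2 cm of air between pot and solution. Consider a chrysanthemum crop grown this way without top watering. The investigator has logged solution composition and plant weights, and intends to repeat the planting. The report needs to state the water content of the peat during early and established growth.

Although the air gap suggests dry peat, moisture depends chiefly on how roots cross it. Surface tension gathers wet roots into bundles whose channels act as wicks. Three roots can be enough to hold a pot above 70% water by volume, whereas an unconnected pot may fall below 30%.

Record the gap and pot height. Examine roots where they hang, because lifting makes them stick together. Classify each pot as having no roots in solution, separate roots or a continuous wet bundle. Sample every class shortly after transplanting and again after establishment, calculating percent water as 100 × grams lost on oven drying / pot volume in cm³. Pots with separate roots have no safe default value.

Report the frequency and moisture of each class, since an overall mean conceals both extremes. Compare plant weights too, as very wet peat contains little air.

These moisture figures have limited support, and some pots may never become wet. Expect less wicking with taproots, wider gaps or water-repellent peat. To test the mechanism, part a few bundles and see whether those pots dry relative to untouched ones.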